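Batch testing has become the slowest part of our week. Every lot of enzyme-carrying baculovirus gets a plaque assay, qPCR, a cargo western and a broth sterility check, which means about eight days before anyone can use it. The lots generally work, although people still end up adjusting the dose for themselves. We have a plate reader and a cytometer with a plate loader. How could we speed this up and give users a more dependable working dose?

I'd release each lot on a one-day cytometer assay of delivery into mammalian cells. Plaques measure infectivity in insect cells, qPCR counts genomes and the western detects cargo whether it's active or not. None measures how much working enzyme gets in, which is probably why people adjust the dose.

Freeze a good lot in single-use aliquots as your reference, and bank the assay cells. Run eight threefold dilutions of each new lot and the reference in duplicate on a 96-well plate, with untreated cells and, ideally, an inactive-cargo control. Fix the cell number, volume, medium and exposure time, and test aliquots stored as users will receive them. Read an activity reporter at 24 hours, or 48 if it's slow. If your enzyme has a fluorogenic substrate, lysates on the plate reader are quicker, although surface-bound and endosomal virus can inflate the signal.

Fit the curves and label each lot with its potency relative to the reference and a working dose, such as microlitres per 100,000 cells for 80% of maximum response. Users then titrate once in their own cells and scale for later lots, so half the potency means twice the volume.

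Sterility will now be the bottleneck. Start the broth when you aliquot, release provisionally for routine culture if it's clear at 48 hours, and recall the lot if anything grows later. Precious cultures and animal work should wait for the final result.

Keep the western and qPCR for new seed stocks, process changes and weak lots, where they distinguish poor loading from low yield. You only need infectious titres for stocks you'll amplify, and overnight gp64 staining of infected Sf9 cells can replace plaques there.

Before switching, run about five retained lots, including any that people found weak or strong. If the potencies track the doses they settled on, adopt the assay, starting with a pass range of half to twice the reference.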